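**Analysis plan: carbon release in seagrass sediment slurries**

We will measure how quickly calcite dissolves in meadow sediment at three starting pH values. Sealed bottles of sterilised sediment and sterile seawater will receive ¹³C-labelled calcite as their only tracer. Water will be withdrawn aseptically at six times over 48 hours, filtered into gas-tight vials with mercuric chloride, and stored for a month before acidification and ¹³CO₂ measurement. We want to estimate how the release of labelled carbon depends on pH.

**Basis for preservation.** Stored water from seagrass slurries given labelled sucrose sometimes shows signs of metabolism in spite of nominally heavy poisoning. Where a vial contains labelled substrate, products or cells, respiration can therefore add ¹³CO₂ after sampling, and a frozen aliquot is needed to check substrate loss. Our tracer is a mineral in a sterile slurry, so the vials will contain no labelled organic carbon to respire. We will poison and store them in the ordinary way.

**Procedure.**

1. At each time, including zero, we will filter 3 ml of water to remove calcite grains and seal it in a nitrogen-filled, gas-tight vial with 50 µl of saturated mercuric chloride. Each vial will be mixed and its collection time recorded.

2. Bottles without tracer will be sampled identically at each pH to supply the natural ¹³C atom fraction.

3. After storage, we will acidify the vials, let the headspace equilibrate, and measure the amount and isotopic composition of the CO₂. Standards will have matching liquid volume, headspace and salinity, and treatments will be run in random order.

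4. Tracer concentration will be calculated as dissolved inorganic carbon multiplied by the difference between the sample and natural ¹³C atom fractions.

5. We will convert concentrations to cumulative amounts per bottle, accounting for water and tracer removed in earlier samples, and divide by the mass of calcite added.

6. A line will be fitted to the initial linear part of each bottle's series. Its slope will be reported as the rate of label release, which includes isotope exchange as well as net dissolution.

**Exclusions and comparison.** Vials will be omitted only for documented handling or instrument faults, such as a leaking septum or torn filter, and all omissions will be listed. Every other vial will be taken to represent its collection time. We will regress release rate on starting pH, with the bottle as the unit of replication, and report the slope with its 95% confidence interval.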